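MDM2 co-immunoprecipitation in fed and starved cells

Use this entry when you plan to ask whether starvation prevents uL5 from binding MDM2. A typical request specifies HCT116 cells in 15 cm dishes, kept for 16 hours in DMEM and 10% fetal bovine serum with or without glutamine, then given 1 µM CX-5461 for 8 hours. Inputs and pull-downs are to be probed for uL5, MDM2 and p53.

1. Prepare vehicle, 1 µM and 10 µM dishes in both media. Without glutamine, 1 µM neither lowers pre-rRNA nor raises p53, whereas 10 µM does both.
2. Reserve cells for pre-rRNA RT-qPCR, normalised to the matching vehicle. Starved cells keep making uL5 and uL18, so a good input band does not show that the drug acted.
3. Read pre-rRNA and p53 first. If both are unchanged, missing uL5 in the pull-down does not establish a binding defect.
4. In that case, compare binding in the 10 µM samples.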